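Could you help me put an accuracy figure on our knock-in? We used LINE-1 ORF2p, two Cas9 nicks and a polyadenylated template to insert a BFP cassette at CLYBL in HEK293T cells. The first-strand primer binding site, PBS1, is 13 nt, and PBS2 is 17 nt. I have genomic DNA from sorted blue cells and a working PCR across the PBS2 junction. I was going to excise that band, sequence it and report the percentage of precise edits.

That percentage could make a half-faulty population look nearly perfect. With your design, PBS2 can exceed 95% clean reads while PBS1 sits near 50%. ORF2p binds poly(A) preferentially and accepts mismatched primers, so the first genomic flap apparently can prime on the tail despite having a perfect partner elsewhere. Those products still express BFP and pass your sort. Here is what I would do.

1. Build a template with both sites near 30 nt and run it beside your current one. This change matters most, and may bring PBS1 to around 80% clean with little change in insertion rate. Avoid jumping to 50 nt, which can cost efficiency.

2. Add a PBS1 junction PCR, and sequence the two ends separately from independent transfections. For each end, report indel-free reads divided by all quality-passing reads from that end.

3. Cut generously around the bands and widen the analysis window. You need to keep alleles that are tens of bases longer or 40–80 bp shorter than intended.

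4. Align the most frequent incorrect alleles to the complete RNA. Tail priming brings in the stretch between PBS1 and the tail, often with an A/T run or a second PBS1. Tally deletions apart, as they may have another cause.

5. Try a longer PBS1 if those insertions predominate, and other guides if different errors persist. Pick the design on accuracy and insertion rate together.

6. Sequence both ends again after each change, since payload deletions can appear beside PBS2. Verify the full cassette with spanning long reads.

Treat my percentages as planning figures. The evidence for them is narrow, the benefit of lengthening PBS1 alone is untested, and tail priming is an inference. Your side-by-side run will show what holds at CLYBL.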